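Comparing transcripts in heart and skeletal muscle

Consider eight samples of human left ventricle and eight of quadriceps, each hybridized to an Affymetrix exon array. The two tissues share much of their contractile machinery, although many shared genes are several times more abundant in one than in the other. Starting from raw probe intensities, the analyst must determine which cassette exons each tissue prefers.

Estimate exon and gene signals alike with RMA. For each sample, subtract the log2 gene value from the log2 exon value, and test the heart-minus-quadriceps difference, which is the splicing index.

Abundance cancels only when both estimates respond to it equally. Gene changes from IterPLIER generally outrun exon changes from PLIER, so that combination invents skipping in genes higher in heart and inclusion in genes lower in heart.

Always graph the index against the gene's log2 fold change. There should be essentially no trend, whereas a falling line points to a summarization artifact.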